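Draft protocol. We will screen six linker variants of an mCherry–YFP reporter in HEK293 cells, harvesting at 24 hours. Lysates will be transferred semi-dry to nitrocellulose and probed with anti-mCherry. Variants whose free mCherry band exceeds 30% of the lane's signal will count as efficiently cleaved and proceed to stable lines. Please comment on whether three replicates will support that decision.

Comments. The cutoff gives absolute meaning to a ratio of two different proteins. If one is detected less efficiently, the whole scale shifts, and replication only makes the wrong value more precise. Here free mCherry may register faintly beside the fusion, for reasons still unproven, so well-cleaved variants could be discarded.

Limited evidence indicates that anti-mCherry ratios can run five to nine times below estimates from the other half. Before fixing the replicate number:

1. Blot the same lysates with anti-GFP, and calculate each antibody's fraction separately.
2. Load equal amounts of fully cleaved and uncleaved reporter on one membrane, and divide the first signal by the second to obtain k.
3. Correct product (P) and uncleaved (U) signals using P/(P + kU).
4. Confirm by FRET loss, scaled between those controls, before rejecting any variant.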